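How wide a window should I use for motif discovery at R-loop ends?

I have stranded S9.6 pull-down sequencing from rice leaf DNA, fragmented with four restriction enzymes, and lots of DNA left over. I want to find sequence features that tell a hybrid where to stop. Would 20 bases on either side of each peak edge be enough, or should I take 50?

Either window would mostly rediscover your restriction sites, because they set most of those edges.

Remake the libraries first. Incubate DNA overnight at 37 °C with mung bean nuclease, 5 U per 100 µl, before cleanup, sonication and S9.6 capture. The enzyme clears the displaced strand and cleaves the junctions, leaving hybrids mostly whole. Center your windows on read-start pileups.

Don't substitute S1, whose misplaced ends and poorer strand-specific maps would mislead the motif search. The dose comes from Arabidopsis, so check that your known rice peaks survive it.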